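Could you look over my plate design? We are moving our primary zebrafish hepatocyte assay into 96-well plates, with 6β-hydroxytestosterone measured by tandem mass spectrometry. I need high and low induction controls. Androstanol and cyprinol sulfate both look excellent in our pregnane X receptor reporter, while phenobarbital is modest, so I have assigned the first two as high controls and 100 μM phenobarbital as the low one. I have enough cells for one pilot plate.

Spend the pilot on full curves before assigning those labels, because phenobarbital may be your best high control. Your reporter is a fair guide to dosing, but its plateaus can fall in a different order from enzyme activity, whichever detector you use.

Provisionally expect millimolar phenobarbital to give about double androstanol's activity, despite fish having no constitutive androstane receptor. Cyprinol sulfate may barely exceed vehicle. These expectations rest on little evidence, which is why the pilot matters.

1. Center each dilution series on its reporter midpoint. Make sure that androstanol spans 20 μM and phenobarbital reaches about 3 mM, since the latter needs nearly 1 mM for half its effect.

2. Expose for 48 hours, including matched vehicle and viability wells.

3. Wash, add testosterone, and separate the 6β product chromatographically from its isomers, which share its mass but may not respond.

4. Fit a Hill curve to each set of protein-normalized rates, and assign controls by those maxima.

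5. Use your spectrometer to compare parent compound in fresh and spent medium. Hepatocytes may consume steroids and bile salts, although that explanation remains untested.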